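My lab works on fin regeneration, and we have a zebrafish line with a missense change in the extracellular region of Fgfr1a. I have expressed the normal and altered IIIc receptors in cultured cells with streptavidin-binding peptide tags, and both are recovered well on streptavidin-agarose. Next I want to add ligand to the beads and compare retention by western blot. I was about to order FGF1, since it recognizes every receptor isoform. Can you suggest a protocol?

Order FGF2 instead, which suits your IIIc receptors. Despite being the less basic protein, FGF1 can bind strongly to the resin you are using. Elution pools that ligand with the receptor-bound fraction. If the background equaled the specific signal from your normal receptor, a completely inactive mutant would appear half active.

Prepare three tubes with equal resin volumes, carrying normal receptor, altered receptor or nothing. Rotate each with 5 µg FGF2 for one hour at 4°C. Rinse the beads in lysis buffer with 0.3% Nonidet P-40 and afterward in PBS, then elute with Laemmli buffer and probe for ligand and receptor.

These conditions have only narrow support and may need adjusting for fish proteins, so first confirm that the normal receptor retains far more FGF2 than the bare beads. Adjust resin volume and wash number if it does not. Then subtract the bare-bead signal from each ligand band and divide by the corresponding receptor band. If the two receptors match, repeat with less FGF2, because saturation can conceal weaker affinity.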